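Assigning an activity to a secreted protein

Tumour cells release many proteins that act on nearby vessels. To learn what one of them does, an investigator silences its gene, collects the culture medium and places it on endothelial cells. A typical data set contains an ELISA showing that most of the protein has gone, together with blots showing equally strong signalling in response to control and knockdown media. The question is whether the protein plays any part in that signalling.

Such data can arise when medium carries far more stimulus than cells need to respond fully. Remaining ligand and redundant factors probably keep signalling saturated, so equal bands cannot exclude a role. First titrate control medium from undiluted through 1:5, 1:20, 1:50 and 1:100, continuing until signalling declines. Then compare both media at one dilution, just below the control plateau and well above baseline. For glioblastoma IL-8 on brain endothelium, begin near 1:20 and verify it with your cells. Report undiluted results too, because a difference demonstrates contribution only at the dose tested.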